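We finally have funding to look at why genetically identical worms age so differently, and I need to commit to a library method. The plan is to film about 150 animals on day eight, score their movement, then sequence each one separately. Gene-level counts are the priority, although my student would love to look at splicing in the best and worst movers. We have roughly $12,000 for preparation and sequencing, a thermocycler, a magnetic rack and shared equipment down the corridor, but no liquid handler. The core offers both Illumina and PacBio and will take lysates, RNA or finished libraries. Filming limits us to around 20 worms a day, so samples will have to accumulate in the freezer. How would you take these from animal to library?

I'd bead-mill each worm, purify its RNA, make Smart-seq2 libraries and sequence them on Illumina. This leaves full-length cDNA for PacBio once you know your best and worst movers. Skip the usual warm detergent and proteinase K lysis, even before milling. It can give usable counts, but can also degrade RNA without lowering yield, which shortens cDNA and can mimic differences between animals.

- Straight after filming, rinse each worm and transfer it in minimal liquid to 350 µL of RLT with 1% β-mercaptoethanol and a 5 mm RNase-free steel bead. Mill immediately in a TissueLyser (check down the corridor), starting with two 2-minute runs at 20 to 30 Hz. Spin for 3 minutes at full speed and store the supernatant at −80°C.
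- Process batches of 24 to 48, balancing filming day and movement score, with a blank and a control pool in each.
- Add an equal volume of 70% ethanol, purify on RNeasy Micro columns with DNase and elute in the minimum volume. Bank half the RNA.
- Reverse transcribe with oligo-dT and template switching, starting with about 12 PCR cycles. Clean with 0.8 volumes of SPRI beads and look for a cDNA peak around 1.5 to 2 kb.
- Tagment in reduced-volume Nextera XT reactions with unique dual indexes, and give the core a finished pool for about 5 million read pairs per worm.

Subject to quotes, allow $5,000 for preparation, $3,000 for Illumina, $3,000 for PacBio Kinnex on about six worms from each extreme, and $1,000 for a pilot. Confirm that the core accepts your cDNA, as it may prefer the banked RNA, and treat the splicing results as exploratory.

Run the pilot first on day-eight worms, because old animals may lyse differently from young ones. One worm gives too little RNA for a dependable integrity score, so aim for an RQN of at least 8 on three pools of about 30, then check cDNA from a dozen individuals. If their RNA is degraded despite prompt milling, switch to TRIzol with freeze-thaw cycles and glycogen carrier. If the quotes are too high, an early-barcoding 3′ method such as CEL-Seq2 gives cheaper counts, although splicing would then need separate libraries.

Record retained eggs and gonad appearance as you film, since germline differences can easily dominate whole-worm expression.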